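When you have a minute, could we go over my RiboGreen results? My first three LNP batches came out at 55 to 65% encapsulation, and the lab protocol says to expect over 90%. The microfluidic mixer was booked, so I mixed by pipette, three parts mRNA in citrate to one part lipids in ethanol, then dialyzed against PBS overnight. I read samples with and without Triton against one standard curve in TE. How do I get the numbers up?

Pipette mixing is the likeliest reason, since slower, less even mixing often gives lower encapsulation than a microfluidic mixer. However, your single standard curve could also be skewing the result, so I'd check that first using the batches you have.

Triton changes RiboGreen's background and signal, so make two curves with your own mRNA, one in TE and one with the same final Triton concentration as your samples, each with its own blank. Lyse with 0.5 to 1% Triton for 10 minutes at 37 °C, because incomplete lysis underestimates total RNA and therefore encapsulation. Cool the plate before adding dye, avoid bubbles, and keep Triton out of the intact wells. Encapsulation is total minus free, divided by total, and two sample dilutions should agree.

If it's still low, book the mixer and use the lab's settings, typically 3:1 at around 12 mL/min total, depending on the chip. Make a hand-mixed batch from the same stocks alongside it. If only the mixer batch reaches 90%, you have your answer. Until then, keep batches to about 100 to 200 µL, add the lipids in one fast shot, and immediately pipette rapidly for 20 to 30 seconds. For larger volumes, inject the lipids into the RNA while vortexing. Rest the particles for 10 to 15 minutes before dialysis.

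If both methods come out low, check that the citrate is near pH 4 with the RNA added, since the ionizable lipid must be charged to capture it. Recalculate the N/P ratio, usually about 6, and warm the lipid stocks until fully clear, as cholesterol and DSPC can come out of cold ethanol.

Save an aliquot before dialysis next time, so you can tell poor loading from later leakage. If you have DLS, look for roughly 60 to 120 nm with a PDI below 0.2, though hand-mixed particles often run larger. Keep the finished particles at 4 °C, since freezing in plain PBS damages them.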